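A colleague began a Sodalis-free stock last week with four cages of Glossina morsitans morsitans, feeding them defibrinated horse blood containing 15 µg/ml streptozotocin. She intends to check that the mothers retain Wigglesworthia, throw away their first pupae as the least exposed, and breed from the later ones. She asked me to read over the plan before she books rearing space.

Pupae accumulate one at a time, with each mother contributing one per cycle for as long as her ovaries function. Her dose lies within the 2.5–20 µg/ml range that shrivels the ovaries and ends deposition after the first cycle. The pupae she means to throw away will probably be the only ones she gets. Her safety check would pass regardless, because Wigglesworthia remains at its usual density in these sterile females.

I advised her to keep and screen whatever those cages produce, and to set up fresh emergents on 0.5 µg/ml in every meal, on alternate days. She should mate them at three or four days old and leave the drug in while they breed. An untreated cage will show whether larvae per surviving female hold up into the second cycle, which is worth checking because the dose rests on one colony.

Founders should come from whichever offspring cohorts are Sodalis-negative by both qPCR and microaerophilic culture, with normal Wigglesworthia and Wolbachia. She can then intercross them on plain blood, test the following generation and recheck every fortnight.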